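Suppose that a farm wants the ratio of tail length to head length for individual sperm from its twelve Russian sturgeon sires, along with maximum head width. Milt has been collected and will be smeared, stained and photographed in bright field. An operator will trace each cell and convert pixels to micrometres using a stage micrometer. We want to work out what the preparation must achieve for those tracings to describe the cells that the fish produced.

A tracing records whatever is visible after staining, which gives two relations:

Measured head size = original size + change during preparation + tracing error.

Measured tail length = original length − unseen portion + tracing error.

Averaging reduces random tracing error but leaves both middle terms, even when all slides are treated identically. The preparation must therefore bring both close to zero at once.

With Diff-Quik, shortening the dips removes head swelling but leaves the tail almost invisible. Lengthening them reveals only a faint tail and enlarges the head, despite fixation. Plain eosin likewise gives either poor outlines or swelling. Since timing only exchanges one error for another, the stain has to change.

Spermac shows both parts at sizes close to those seen by electron microscopy. Fix smears for 5 minutes and air-dry for 15 minutes at 37 °C. Apply A, B and C for 1 minute apiece, following each with tap water. Dry, then trace about 30 cells per sire at 1000×.

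The supporting evidence is limited, so test the head term yourself against unstained cells.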